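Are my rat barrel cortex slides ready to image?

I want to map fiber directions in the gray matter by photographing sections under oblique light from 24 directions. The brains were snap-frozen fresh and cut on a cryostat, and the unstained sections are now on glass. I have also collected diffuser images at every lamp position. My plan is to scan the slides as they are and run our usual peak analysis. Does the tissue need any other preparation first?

Best answer: No, go ahead with your plan.

Preparation becomes a concern when paraffin sections are dewaxed in xylene before scanning. They turn almost transparent, and gray matter orientations fall into noise even though white matter stays measurable. That is why embedded tissue is best scanned with its wax still in place. Your sections were cut fresh-frozen, so they never went through that treatment. Such sections work without wax, and you have no reason to embed them.

Clean the bare glass, illuminate at about 45°, and choose an exposure that avoids saturation. Keep it fixed for all 24 positions, which gives you steps of 15°. Divide each photograph by the blurred, normalized diffuser image for that position. At each pixel, find intensity peaks roughly 180° apart and calculate the in-plane orientation as (φ₁ + φ₂)/2, modulo 180°. More than one pair indicates a crossing.

As usual, look for clear peak pairs and locally coherent directions that repeat in neighboring sections. Bear in mind that oriented structures other than axons also contribute.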